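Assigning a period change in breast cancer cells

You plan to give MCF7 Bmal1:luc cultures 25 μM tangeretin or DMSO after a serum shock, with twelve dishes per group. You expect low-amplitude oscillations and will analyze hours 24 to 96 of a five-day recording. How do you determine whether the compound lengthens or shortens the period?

Risk: Three weak cycles can yield opposite answers from different estimators. This occurs with 50 μM nobiletin in this reporter line, so check for it with tangeretin.

Action: Remove an exponential trend and record the fraction of each group passing an FFT-based rhythmicity test at p < 0.05. Separately, subtract a 24-hour moving average from the raw traces and smooth over 3 hours. Obtain periods from a damped cosine and from mean intervals between peaks, troughs, rising mean-crossings and falling mean-crossings. Report all five treatment differences, each tested with 10,000 label permutations and Bonferroni correction. If significant effects conflict, compare signs and sizes using only rhythmic dishes. Agreement reached that way is tentative, and both analyses belong in the report.

Cause: The reason is unsettled. The waveform may change between cycles, or markers may follow noise in comparison traces lacking a reliable rhythm. Filtering cannot distinguish these possibilities, and your procedure is the same for both.

Decision: State a firm direction only with reliable rhythms in both groups and several estimators significantly agreeing. If significant opposition remains, report the effect as unresolved.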